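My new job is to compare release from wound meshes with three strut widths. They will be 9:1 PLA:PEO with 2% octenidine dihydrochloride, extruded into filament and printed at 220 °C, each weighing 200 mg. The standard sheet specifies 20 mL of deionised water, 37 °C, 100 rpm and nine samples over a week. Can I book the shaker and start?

Each mesh holds 4 mg, which would dissolve easily if it came straight from the jar. But that judges a finished product by its raw material. Manufacturing can turn a compound into a less soluble form, and then the bath sets the reading, whatever the specimen's shape.

My drug goes through two hot steps before reaching water. I'd get three nearly flat curves, below about 1%, and decide that strut width is irrelevant or that the meshes are useless.

The particular fact I need is that about 220 °C can leave octenidine barely soluble in water, with its antimicrobial activity intact. Loss of HCl is a possible, unconfirmed explanation. This blend can give up almost everything in 2 wt% Tween 20, so the sheet needs changing.

I'll mimic the extrusion on some powder, follow with five minutes at 220 °C, and measure its solubility in that medium at 37 °C. For a threefold margin, 4 mg in 20 mL requires at least 0.6 mg/mL, and anything less means a larger volume. I'll compare the meshes in Tween, with water and simulated wound fluid in parallel and separate standards and drug-free blanks for each.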